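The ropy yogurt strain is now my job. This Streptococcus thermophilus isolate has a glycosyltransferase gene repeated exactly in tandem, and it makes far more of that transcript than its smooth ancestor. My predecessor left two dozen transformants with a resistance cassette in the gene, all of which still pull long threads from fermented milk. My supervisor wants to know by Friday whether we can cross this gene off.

I must first find out which copy each cassette landed in. A primer beyond the insertion site, paired with one anchored ahead of the duplication, will test copy one. Swapping the anchor for a primer across the junction will test copy two and help confirm that the duplication persists.

Two dozen sounds like enough to cover both, but that assumes comparable recovery. These could all be copy-one mutants, with copy two still causing the ropiness. The excess transcript makes me wary, since an extra copy should only about double it. I will look for an active gene reading through the junction.

If I find both classes, I will compare their threads directly. If I find one, I will check that about a dozen clones arose independently, then stop picking and try a position-specific homology arm. That may fail too, and only mapping will tell. I will also compare junction-plus-promoter, native-promoter and promoterless reporters, watching for growth defects. Those can point toward copy two without proving it necessary.

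The gene stays on our list while either copy remains untested.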